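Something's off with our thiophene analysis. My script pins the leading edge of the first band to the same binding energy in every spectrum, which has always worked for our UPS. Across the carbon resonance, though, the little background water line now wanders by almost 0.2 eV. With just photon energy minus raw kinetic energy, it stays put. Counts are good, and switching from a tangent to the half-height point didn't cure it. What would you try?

I'd remove the edge pinning and calibrate on the water line. Its stability in the raw data shows that your energy scale is sound, and that the script is transferring a real change in thiophene's first band to everything else.

In UPS, that band has a nearly fixed vibrational envelope, so its edge is a good marker. On resonance, the same ionic states are also reached through a core-excited state, where the nuclei start moving before it decays. That redistributes the vibrational intensity, sometimes leaving the origin unidentifiable, and the two closely spaced outer π states can be enhanced by different amounts. The levels stay where they are, but the apparent edge moves. Tangent and half-height methods both depend on band shape, which is why switching didn't help.

Go back to photon energy minus raw kinetic energy and fit the water peak with a Gaussian on a local linear background. If its positions scatter only within their fit errors, apply one common offset to bring the mean to 12.62 eV, since correcting each scan on a weak line just adds noise. Use a separate offset for each pass energy or session, and a smooth function of time if you see drift. Thiophene has bands under the water line, so vary the fit window to check that they aren't pulling it.

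To verify the result, check that an off-resonance spectrum puts thiophene's first vibrational origin near 8.87 eV. Then plot your old correction against photon energy alongside the absorption curve. It should depart from its baseline around the resonance and recover away from it. Wherever water is too obscured to fit, use the offset from neighbouring off-resonance scans. Or, if overlays show that another thiophene band keeps its shape across the resonance, pin its peak to that same peak's off-resonance binding energy, checking against water where both are visible. Next time, bleed in a little argon for its 15.760 eV line.

Finally, overlay the recalibrated first bands, normalised by area, and track their centroid and width, because that variation is physics worth reporting. Redo any difference spectra or fixed-window intensities made with the old axis, as they will have inherited the false shift.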